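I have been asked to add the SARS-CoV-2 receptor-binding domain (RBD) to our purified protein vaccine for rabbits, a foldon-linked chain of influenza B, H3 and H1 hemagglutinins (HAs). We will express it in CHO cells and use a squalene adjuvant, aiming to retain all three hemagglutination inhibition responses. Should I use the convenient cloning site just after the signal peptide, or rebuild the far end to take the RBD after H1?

Glycosylation is the first thing people ask about with a recombinant antigen, but either version will get mammalian processing in the same cells.

The real difference is which existing domain gives up a free end. Parts of a fusion are not always movable units, because some probably need an unattached terminus to fold or find their partners. A respectable yield would not tell me that each part was still a good antigen.

The convenient site would put the RBD in front of B HA. In mice given mRNA, that arrangement can depress B titers, and H3 titers too, even though H3 keeps the same neighbors. Foldons on both sides and long linkers do not prevent it. The folding explanation is untested, and one B strain in mice cannot settle what purified protein does in rabbits. Still, my cells must build much the same chain, so I suspect I would be trading influenza potency for a few days of cloning, and might later blame the adjuvant.

I will rebuild the far end. B HA stays directly after the signal peptide, followed by H3, H1 and the RBD. The new junction gets a foldon flanked by glycine-rich linkers, since a third foldon is no reason for concern in itself. After confirming full-length secretion, I will immunize alongside the original protein at equal molar doses and compare titers for every strain. That should show whether the C-terminal addition preserves all three responses in rabbits.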